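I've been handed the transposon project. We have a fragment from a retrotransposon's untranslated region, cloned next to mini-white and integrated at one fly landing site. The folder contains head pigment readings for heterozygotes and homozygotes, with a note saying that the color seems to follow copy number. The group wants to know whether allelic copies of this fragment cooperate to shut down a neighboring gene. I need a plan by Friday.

What would two copies give without the fragment? Nothing in the folder tells me. Mini-white alone can yield far more than twice the pigment in homozygotes, depending on the site, so an ordinary-looking doubling could hide pairing-sensitive silencing. Evidence on the size of that excess is limited, and I can't borrow a number. My first job is therefore to integrate the otherwise identical empty reporter at our site.

Then I'll collect heterozygotes and homozygotes of both lines, matched for age and sex. I'll use 30 to 50 heads per extraction so that pale genotypes are readable.

For each zygosity, I'll divide control pigment by test pigment. This repression index is above 1 for repression and below 1 for activation.

The number that answers the group's question is:

Score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote).

I'll carry through uncertainty from all four measurements. A score near 1 means little or no pairing-sensitive silencing, and one clearly above 1 supports it. If our line doubled and the control rose sixfold, I'd get 3. I'll report the four pigment values and both indices too, since either zygosity can move the score, and I'll flag readings near background as imprecise.

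Before attributing anything to Polycomb, I'll cross both lines into a Polycomb mutant background, where only the test line should darken. I must include transgene homozygotes, because heterozygotes might not respond.

Any general claim needs several sites, each with its own control, since a working element can look inert at one. If we later mutate the fragment, I'll use at least two sites where it silences strongly and trust the effects that recur. Random insertions won't serve, as they lack matched controls.

On Friday I'll show the existing values and call the answer undetermined. Even the finished scores will describe only an adult eye reporter, leaving the native transposon's behavior open.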